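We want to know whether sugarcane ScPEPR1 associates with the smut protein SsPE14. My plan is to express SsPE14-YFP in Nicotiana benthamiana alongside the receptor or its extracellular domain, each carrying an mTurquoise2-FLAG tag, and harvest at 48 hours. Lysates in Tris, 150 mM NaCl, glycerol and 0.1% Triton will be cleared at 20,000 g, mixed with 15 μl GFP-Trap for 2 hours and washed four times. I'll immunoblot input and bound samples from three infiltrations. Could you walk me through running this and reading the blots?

The first thing to settle is whether the receptor could reach the beads without SsPE14, and here it will. mTurquoise2 is a close GFP derivative, and the GFP-Trap nanobody binds it as well as YFP. Both receptor constructs will therefore be captured directly, giving a FLAG band in the bound fraction whether or not they associate with the smut protein. Extra washes and three infiltrations will only reproduce that band.

The cleanest fix is to give both receptor constructs FLAG alone or mCherry-FLAG, which GFP-Trap does not recognize. Ordinary sticking to YFP or beads still needs a control, so express each construct with SsPE14-YFP, with YFP alone, and with no bait. Send the control YFP to the same compartment as SsPE14, including a signal peptide if the bait is secreted. An unrelated FLAG-tagged receptor makes a useful specificity control.

Harvest at 48 hours, lyse cold with protease inhibitors, and save some cleared lysate as input. Check that the full-length receptor is in that supernatant, since 0.1% Triton may extract it poorly, and raise the detergent to roughly 0.5 to 1% if needed. Then bind for 2 hours, wash four times, elute in SDS sample buffer, and probe input and bound samples with anti-FLAG and anti-GFP.

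Look for comparable receptor inputs and good recovery of both SsPE14-YFP and control YFP. A FLAG band that appears reproducibly with SsPE14-YFP, and is absent or much weaker in the controls, supports association, though not necessarily direct binding. The same result with the extracellular domain shows that this region is sufficient. Similar bands in the controls mean background, and a missing band is informative only if the receptor was soluble and the bait was captured.

As currently tagged, the experiment will look positive regardless of the biology, so retag the receptor constructs before you infiltrate.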